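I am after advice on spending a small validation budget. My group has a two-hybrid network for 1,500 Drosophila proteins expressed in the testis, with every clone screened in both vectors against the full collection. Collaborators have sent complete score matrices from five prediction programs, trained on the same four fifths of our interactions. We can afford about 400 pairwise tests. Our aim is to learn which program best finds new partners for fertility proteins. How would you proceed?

Most people would sort each matrix, check its best entries against the withheld fifth, and send the leaders to the bench. That lumps together finding partners and spotting proteins that bind themselves. The second job is much easier, because self-pairs can be tens of times richer in positives. A program that concentrates on them can pass both checks and leave you with almost no new partners.

Start by sizing that advantage in your flies. Divide self-interactions by 1,500, divide the other interactions by 1,124,250, and take the ratio. Then see how many of each program's leading predictions and withheld hits lie on the diagonal. Count those pairs directly, as a list of homodimers looks diverse if you only count proteins.

The essential step is to give all five programs the same off-diagonal contest. Exclude self-pairs and training pairs from the candidates, and exclude self-interactions from the withheld positives. Pick a new top 60 for each, and calculate precision and the area under the precision-recall curve. When ranking partners for one fertility protein, leave that protein out.

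Hold a separate contest for the diagonal. A useful homodimer predictor should beat both random self-pairs and self-pairs ordered by training degree, since well-connected proteins self-interact more often.

Before cloning, see whether the masked lists beat a ranking by the product of the two training degrees. Break performance down by degree, and look for clustering in a few families.

Now spend 300 tests on the best 60 unreported off-diagonal pairs per program, and 100 on positive and random reference pairs. Report counts and positives/(positives + negatives) with confidence intervals, listing autoactivators and failures apart. Any homodimers you add need their own tally. With lists this short, close programs may be indistinguishable.

Name a best partner finder only if it leads on pairs of different proteins.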